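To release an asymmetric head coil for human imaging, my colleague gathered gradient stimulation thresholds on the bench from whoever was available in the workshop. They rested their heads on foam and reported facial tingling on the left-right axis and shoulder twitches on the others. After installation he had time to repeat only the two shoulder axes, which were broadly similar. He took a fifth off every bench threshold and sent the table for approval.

Spot-checking some axes and applying one margin to all is customary, but it assumes that they share the same error. The face-stimulating axis is much more sensitive to head position and also more sensitive to age. A head just 2 cm too far out might add about 40 mT/m to its threshold while changing the others far less. Since the shoulders stop inward movement, unnoticed errors probably flatter the coil, and an older workshop group would flatter it further. A fifth may not cover the difference.

I asked him to hold the table and measure left-right in the scanner. He needs 20–30 volunteers covering the intended ages, young adults included, in the actual RF coil at the deepest working insertion. He should verify glabella-to-isocenter distance on localizers, then step up to first sensation at several rise times. Repeats at 2 and 4 cm outward will give his own position sensitivity, as my estimate rests on a single design. The limit should then reflect the intended ages at the deepest position.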